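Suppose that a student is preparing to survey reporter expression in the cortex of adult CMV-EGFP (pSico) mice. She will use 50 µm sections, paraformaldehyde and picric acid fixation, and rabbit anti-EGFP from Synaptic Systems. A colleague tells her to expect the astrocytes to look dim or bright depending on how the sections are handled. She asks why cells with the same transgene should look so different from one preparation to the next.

The difference comes from detection. Under routine conditions, many neurons in this material stain intensely while astrocytes barely stand out, and prolonged detergent treatment does not correct this. Sections heated before antibody incubation show far stronger, consistent astrocytic labeling. Since fixed cells make no new protein, the EGFP was there all along.

Why heat helps is unsettled. It may uncover epitopes that were hidden in the fixed tissue, or it may let the antibody penetrate better. A brighter image does not distinguish these explanations. Nor does it show that astrocytes express as much EGFP as neurons, for they may still express less.

The choice of protocol does not depend on the explanation. Before adding the primary antibodies, the student should incubate her sections in 0.1 M Tris, pH 8.0, with 50 mM glycine for 15 minutes at 80°C. She should identify astrocytes with anti-GFAP from another host and carry transgene-negative sections through the same heating, staining and imaging. She then scores as positive the astrocytes whose signal rises above that background.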